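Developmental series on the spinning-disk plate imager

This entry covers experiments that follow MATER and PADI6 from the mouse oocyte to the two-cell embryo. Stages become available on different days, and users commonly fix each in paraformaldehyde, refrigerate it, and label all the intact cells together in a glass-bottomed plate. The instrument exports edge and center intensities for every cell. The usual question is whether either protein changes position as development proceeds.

In these preparations, the apparent position of a lattice protein can depend on how long the fixed cell waited before primary staining was complete. A night in buffer or antibody can produce a false cortical ring. When stages are stockpiled, the earliest waits longest, so storage can masquerade as development.

1. **Stain each stage on its collection day.** This matters more than labeling everything together. Never block overnight.
2. **Prepare cells without delay.** Use 4% paraformaldehyde for 30 minutes, wash, and use 0.5% Triton X-100 for 30 minutes. Follow with three washes of five minutes in PBS with 1% BSA and 0.5% normal serum. Stronger detergent does not prevent the ring.
3. **Limit primary to one hour at room temperature.** Extending it for penetration can leave the center nearly blank. If a long incubation is essential, fix in 10% neutral buffered formalin, which helps only partly, and MATER less than PADI6.
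4. **Pause here if necessary.** After primary, the pattern survives overnight in buffer at 4 °C.
5. **Finish labeling.** Wash, give secondary one hour at room temperature, wash again, and mount. Keep imaging settings constant so that days are comparable.
6. **Measure unsaturated equatorial profiles.** Mask nuclei and divide the cortical mean by the interior mean. Germinal vesicle oocytes should be close to one. A gentle apical gradient in two-cell embryos may be real, because lattices are denser there.
7. **Verify enrichment in paraffin or frozen sections.** These open the interior to antibody. Tubulin and lipid droplet channels cannot substitute, as they may look normal regardless.
8. **Test the effect yourself.** Support is limited to two proteins, other labs do not all agree, and other targets may need longer incubations. Split a collection between immediate staining and staining after an overnight hold. A ratio that climbs with storage indicates an artifact.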